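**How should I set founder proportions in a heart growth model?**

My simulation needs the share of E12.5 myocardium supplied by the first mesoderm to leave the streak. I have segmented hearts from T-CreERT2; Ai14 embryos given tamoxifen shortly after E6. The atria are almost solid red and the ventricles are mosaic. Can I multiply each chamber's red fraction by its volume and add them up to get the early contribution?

That sum would assign much of the late mesoderm to your early compartment. A red fraction combines ancestry with the probability of recombination, and that probability differs between cohorts.

Ventricular progenitors leave while T, and hence CreERT2, is relatively weak. Atrial and outflow progenitors follow hours later with more Cre, well within the day or more that a dose remains active. They end up roughly three times better labelled. The link to Cre abundance is correlative, but you can check the rise by staining both stages together for the oestrogen receptor domain.

To get your parameter, obtain hearts from a series of increasingly late doses, all harvested at E12.5. Plot labelled area over total myocardial area for each region against dose time, comparing regions within hearts. Classify those that lose label first as early. Then use their whole myocardial volumes, including unlabelled cells, as an approximate early contribution. Vary the assignment of intermediate regions to see whether it changes your predictions.

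An E5 dose will not rescue the original calculation, because labelling becomes sparse and its selectivity is unproven.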